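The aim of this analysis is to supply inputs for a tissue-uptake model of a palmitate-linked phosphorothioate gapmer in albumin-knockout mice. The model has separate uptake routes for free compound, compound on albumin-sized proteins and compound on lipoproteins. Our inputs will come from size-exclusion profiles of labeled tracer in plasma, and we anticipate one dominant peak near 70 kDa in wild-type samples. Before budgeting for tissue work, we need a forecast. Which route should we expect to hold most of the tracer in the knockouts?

Our working expectation is that most of the tracer will stay on albumin-sized carriers. A palmitate-conjugated phosphorothioate can remain mainly at 60–80 kDa in albumin-knockout mouse plasma. Assigning the wild-type peak to albumin and transferring it to lipoproteins could therefore put most of the compound into the wrong route. Scarce, tight binders such as histidine-rich glycoprotein (HRG) might hold it, as might abundant, weaker ones such as transferrin.

1. We will measure Kd for albumin, lipoproteins, HRG and transferrin, using the gapmer with and without palmitate. Fluorescence polarization will be read with 2 nM labeled probe in 1× DPBS after at least 30 minutes at 25°C.

2. We will rank carriers by binding-site concentration divided by Kd, then recalculate without albumin. The second calculation will allow for knockout plasma having about twice as much of nearly every other protein. This gives a rough shortlist at trace concentrations.

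3. The deciding measurement will be wild-type and knockout plasma run side by side, with free-probe and unconjugated controls and confirmation that albumin is absent. A persisting 60–80 kDa peak, distinct from free probe, will show that other carriers can produce it, without excluding albumin in wild-type animals. A shift to lipoproteins or free probe that albumin add-back reverses will point to albumin as the main wild-type carrier.

4. If lipoprotein signal is low despite tight binding, we will run the gapmer with isolated lipoproteins on the same column, with and without the other proteins. Loss in both runs suggests dissociation on the column, whereas loss only with the proteins suggests competition.

5. We will repeat the profiles at the intended dosing concentration, since tracer behavior may not carry over.

We will budget for the albumin-sized route, set the final inputs from the measured profiles, and attach a protein's name to that route only after selective depletion and add-back.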